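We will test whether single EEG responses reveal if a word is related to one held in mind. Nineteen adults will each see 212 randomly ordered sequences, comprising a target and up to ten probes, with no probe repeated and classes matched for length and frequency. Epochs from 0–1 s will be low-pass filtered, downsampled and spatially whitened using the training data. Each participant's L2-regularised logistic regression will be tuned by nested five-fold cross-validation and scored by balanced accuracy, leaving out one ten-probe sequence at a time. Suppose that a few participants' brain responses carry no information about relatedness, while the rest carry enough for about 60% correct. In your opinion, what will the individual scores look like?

Cross-validation estimates performance fairly when the held-out data play no part in building the classifier. Here, whitening uses training data, regularisation is tuned in inner folds, and balanced accuracy keeps chance at 50% even if unrelated probes are more common.

Might leaving out just one sequence inflate the scores? That would require something shared between training and test trials that reveals their labels other than relatedness. Probes sharing a target and neighbouring epochs are held out together, no probe recurs, and random ordering keeps slow drift from tracking class. There is thus no evident route to appreciable optimism.

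With roughly 1,000–2,000 epochs per person and reasonably represented classes, the standard error should be around one to two percentage points. I would expect the few uninformative participants to score near 50%, mostly between 47% and 53%, with some falling below chance through noise. The others should cluster near 60%, mostly between 57% and 63%. The two groups should separate clearly, and individual permutation tests should identify nearly everyone with a real signal.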